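Staining for F4/80 and CD68 is meant to identify macrophages. In inflamed mouse skin, however, cells bearing a neutrophil marker can display both, and even have a convincing shape, although their lineage probably differs. Their work then gets attributed to macrophages.

Likewise, Pitx3-eGFP, a fluorescent tag for collecting mouse dopamine neurons, also collects neurons that appear to use other transmitters, distorting pooled RNA profiles. Both methods need a second, unrelated test of identity.

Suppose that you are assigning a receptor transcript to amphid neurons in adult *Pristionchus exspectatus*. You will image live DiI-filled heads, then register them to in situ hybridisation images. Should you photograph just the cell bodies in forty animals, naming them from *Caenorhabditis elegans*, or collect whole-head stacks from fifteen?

The first option lets appearance under a borrowed marker settle identity, although other cells can look the same. A newly filling neuron would be your counterfeit macrophage, and the transcript would go to the wrong cell.

In *P. pacificus*, the apparent ASK, ADL, ASI trio is most likely ADF, ASK, ADL, probably through altered dye uptake. Suspect this in its relative, and choose the stacks.

1. Locate ADL by its axon, which misses the amphid commissure and enters the nerve ring laterally before branching.
2. Record its place in the row. Last place suggests the *P. pacificus* arrangement.
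3. Inspect the anterior cell for two cilia on a bulbous base, which would support ADF.
4. Assign expression afterwards, keeping names provisional.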